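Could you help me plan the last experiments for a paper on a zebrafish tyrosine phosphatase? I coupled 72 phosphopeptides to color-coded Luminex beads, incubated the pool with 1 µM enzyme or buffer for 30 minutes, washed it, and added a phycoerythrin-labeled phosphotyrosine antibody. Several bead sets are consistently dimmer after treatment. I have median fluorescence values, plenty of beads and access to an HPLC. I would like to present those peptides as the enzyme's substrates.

Your instrument reports how much antibody reaches each bead. Phosphate removal reduces that amount, but so can phosphatase covering the peptide or a contaminant acting on it. All three can repeat consistently, so call these peptides candidates while you work through the following plan. The fifth step matters most.

1. Run buffer, 1 µM active enzyme and 1 µM catalytic mutant side by side. For bead sets that stain well in buffer, compute 1 − (treated median / buffer median). Follow up any that dim with both proteins, since a cysteine mutant can hold on to true substrates.
2. Add 100 µM orthovanadate to one enzyme reaction and 600 µM soluble phosphopeptide to another. Each should keep the beads bright. However, each can also stop active-site binding, so protection does not prove turnover.
3. Stain a treated aliquot with an antibody against your phosphatase. Fluorescence on the hit beads reveals protein that survived washing.
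4. Before phosphotyrosine staining, wash treated and buffer beads in 6 M urea for 20 minutes, 3 M urea for 20 minutes, and then water. Check first that the bead codes and peptide signal tolerate this. Brightness that returns points to masking, while lasting loss supports a chemical change.
5. Incubate the enzyme with free versions of your best hits, one randomly picked non-hit and a known substrate. Stop samples at several times with 1% trifluoroacetic acid and measure both peptide forms by HPLC. Product should accumulate from the hits and the known substrate, but not from the non-hit.
6. For confirmed peptides, measure initial rates at concentrations spanning KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM with values for related enzymes.

Your pool can only rank its 72 members. If even the winner is slow, look at what the enzyme's structural relatives hydrolyze and consider testing non-protein substrates.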